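A Syrian hamster at 5 °C, with short days and a full food dish, may not hibernate for three months. Reduce its ration gradually after three weeks of cold, and torpor usually starts within about another ten days. The ability is there all along, but plenty gives little reason to use it.

Comfortable conditions can thus conceal what an organism can do.

**Exercise**

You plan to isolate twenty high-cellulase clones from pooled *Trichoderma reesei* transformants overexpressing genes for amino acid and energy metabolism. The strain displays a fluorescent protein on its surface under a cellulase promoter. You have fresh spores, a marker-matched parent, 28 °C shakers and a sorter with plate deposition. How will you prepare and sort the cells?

**Solution**

The engineered trait is a reserve, and reserves make no difference until they're drawn on. Briefly induced germlings resemble the well-fed hamster, although the pressure they lack is probably heavy secretion rather than hunger. Sorting them could leave the best clones unnoticed.

Instead, grow the pool for 24 hours in glucose, induce on 2% microcrystalline cellulose for about 72 hours, and digest the mycelium to protoplasts. These remain fluorescent enough to sort, even though the reporter is surface-displayed. Treat the parent identically, and collect well over sixty protoplasts from the tail beyond it, since roughly a third survive and you'll need more than twenty candidates. Regenerate them in glucose medium with 1 M sorbitol for 96 hours. Assay each clone in flasks, because only some bright metabolic clones outproduce the parent.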